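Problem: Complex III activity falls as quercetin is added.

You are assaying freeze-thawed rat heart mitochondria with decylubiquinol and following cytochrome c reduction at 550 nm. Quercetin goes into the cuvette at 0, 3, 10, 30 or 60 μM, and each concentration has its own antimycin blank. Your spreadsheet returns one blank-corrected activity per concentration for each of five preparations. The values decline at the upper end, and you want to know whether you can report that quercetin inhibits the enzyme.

Likely causes: Either the enzyme slowed or the blank sped up. Quercetin is redox-active, and such compounds may reduce cytochrome c, oxidize the quinol or shuttle electrons between them. Subtraction assumes that this background is equally fast with the enzyme working or blocked. A side reaction that competes for the enzyme's substrates can run faster in the blocked cuvette, so even a blank at the matching concentration can remove too much.

What to do:

1. Recover the initial rates without antimycin (total, T) and with it (background, B) for every preparation and concentration. Activity is S = T − B.
2. Subtract each preparation's own vehicle values to get ΔT, ΔB and ΔS. Calculate confidence intervals across the five preparations. The relation ΔS = ΔT − ΔB tells you where the loss arose.
3. Plot T, B and S against concentration in your main figure, using the same absolute units.
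4. Establish which rate moved, since the conclusion rests on this. Falling T with stable B supports inhibition. Steady T with rising B points to interference. Falling T with rising B may reflect both. If the interval for ΔT is wide, you cannot call the total steady.
5. If B rose, leave out the mitochondria and test quercetin with cytochrome c, with quinol, and with both. Negative results still leave open a bypass that needs mitochondrial material.
6. Use an independent readout, such as oxygen consumption, before making a claim about catalysis. Side reactions can also hide true inhibition.

How to report it: If background accounts for the decline, write, "The antimycin-sensitive rate decreased because the insensitive rate increased, which suggests nonspecific electron transfer and does not establish inhibition." If B is flat and quercetin has no effect in enzyme-free controls, your original subtraction is adequate.

Evidence on the size and onset of this interference is thin, so use your own concentration series to find both.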